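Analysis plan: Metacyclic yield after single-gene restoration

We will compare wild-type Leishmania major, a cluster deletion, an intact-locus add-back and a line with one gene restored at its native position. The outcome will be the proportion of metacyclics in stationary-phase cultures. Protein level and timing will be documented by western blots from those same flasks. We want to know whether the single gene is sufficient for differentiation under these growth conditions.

We will interpret the rescue directly from the counts and blots. Culture validation can overstate expression when development is scored in sand flies, where an add-back may show no detectable protein. Here, protein and phenotype come from the same flasks, so the planned blots are the appropriate validation. We will compare metacyclic proportions among lines, using independent cultures as replicates. Restoration to wild-type levels will indicate sufficiency in culture. If protein is normal but only the intact locus rescues, we will conclude that the gene alone is insufficient under these conditions.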